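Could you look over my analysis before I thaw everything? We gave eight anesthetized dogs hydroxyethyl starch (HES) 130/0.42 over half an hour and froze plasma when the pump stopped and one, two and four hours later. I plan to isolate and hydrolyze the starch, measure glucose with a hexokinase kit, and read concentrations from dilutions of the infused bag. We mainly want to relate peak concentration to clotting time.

Add an o-toluidine assay, because your peak will probably read low. Hexokinase sees only unsubstituted glucose, and the starch left circulating becomes more heavily substituted while the pump is still running. In pigs, most of that change is complete by the end of infusion, and o-toluidine, which also sees substituted glucose, reads roughly 15–30% higher from then through four hours. Dogs may differ, so measure the gap yourself.

1. Take plasma and bag standards through hot alkali, ethanol precipitation, acid hydrolysis and neutralization.
2. Run both assays on every hydrolysate.
3. Confirm that they agree on ice-cold blank dog plasma, spiked from the bag and processed immediately. Never use your pump-stop sample to align them.
4. Relate clotting time to the o-toluidine concentrations, including at the peak.
5. Calculate the degree of substitution as 1 − U/T, using unsubstituted glucose (U) and total glucose (T) before conversion to HES.

Test the change from bag to first sample separately from later drift. Comparing only post-infusion samples could miss most of the shift.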